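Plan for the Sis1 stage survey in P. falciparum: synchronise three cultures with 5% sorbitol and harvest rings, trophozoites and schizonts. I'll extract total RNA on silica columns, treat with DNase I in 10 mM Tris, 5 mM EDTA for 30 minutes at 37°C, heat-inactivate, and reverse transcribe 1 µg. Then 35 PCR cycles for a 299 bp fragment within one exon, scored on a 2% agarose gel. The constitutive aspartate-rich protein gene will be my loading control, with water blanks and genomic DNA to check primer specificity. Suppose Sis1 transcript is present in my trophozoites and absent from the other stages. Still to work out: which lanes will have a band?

Expect a 299 bp band in all three stages and the genomic DNA control, with only the water blanks empty. Trophozoites may look brighter.

DNase I needs magnesium and calcium, and my buffer has neither, plus 5 mM EDTA, so digestion will fail. Silica columns carry over some genomic DNA, which gives exactly the same product with primers inside one exon. Thirty-five cycles should readily detect it, making Sis1 look constitutive. Neither the loading control nor the blanks would expose this.

I'll digest in the proper Mg²⁺/Ca²⁺ buffer, add EDTA only before heat inactivation, and run no-reverse-transcriptase controls for every sample. Once those are blank, only trophozoite cDNA should give the Sis1 band.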